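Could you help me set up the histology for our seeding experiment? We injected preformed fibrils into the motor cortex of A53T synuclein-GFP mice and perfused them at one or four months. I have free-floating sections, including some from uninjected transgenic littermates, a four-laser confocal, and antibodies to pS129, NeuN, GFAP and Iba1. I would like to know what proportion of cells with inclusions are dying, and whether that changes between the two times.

Most people would start by counting objects positive for both GFP and pS129. In these mice, however, a few inclusions lack pS129, and those often lie beside pyknotic nuclei. Demanding both signals removes the very cells you want to count, so let GFP define an inclusion.

1. Collect stacks with DAPI at 405 nm, native GFP at 488 nm, a cell marker at 561 nm and pS129 at 640 nm. Alternate NeuN, GFAP and Iba1 on neighbouring sections.
2. Use the uninjected littermates to fix size and brightness thresholds that reject even somatic fluorescence and presynaptic puncta.
3. Hide pS129 while choosing fields and marking inclusions. Accept intense compact or flame-shaped GFP, whether round or not. Nuclear fluorescence has often cleared.
4. Match each somatic inclusion to its nucleus in three dimensions. Score pyknosis, pS129 and cell type independently, retaining cells without markers.
5. For each mouse, divide pyknotic inclusion-bearing cells by all inclusion-bearing cells, then split by pS129 status and cell type. The total equals qa + (1 − q)b, where q is the pS129-negative share and a and b are the pyknosis rates in negatives and positives. Double labelling gives only b.
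6. Check your calls, particularly the negatives. Anti-GFP in another channel excludes autofluorescence, ubiquitin or X-34 supports aggregation, and TUNEL or cleaved caspase-3 supports death. Keep X-34 and DAPI on different sections because they overlap.

Compare your two times within each cell type. By four months, expect astrocytes to hold most inclusions. They can persist for months, whereas neurons typically last about a week after forming one, so a falling pooled fraction could conceal heavy neuronal loss.

Those timings come from one strongly overexpressing line, and the link between absent pS129 and pyknosis is qualitative and unexplained. Your own q, a and b will show how much it matters.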